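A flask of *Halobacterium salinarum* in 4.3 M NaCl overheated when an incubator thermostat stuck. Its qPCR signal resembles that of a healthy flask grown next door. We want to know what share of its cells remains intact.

Propidium monoazide blocks damaged cells' DNA, leaving relative signal 2^−ΔCt = f + (1 − f)b, where f is the intact fraction and b is dead-cell escape. Thus f ≈ 2^−ΔCt requires tiny b.

Brine and apparently the S-layer raise b, so first make spheroplasts using 5 mM EDTA in 2 M NaCl, 25 mM KCl and 15% sucrose, which preserves live signal. Longer templates catch more dye, so amplify about 580 bp. Expect suppression exceeding 10 cycles, versus roughly 6 without EDTA or 3 at 100 bp. Evidence covers one strain, so run live and killed controls.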